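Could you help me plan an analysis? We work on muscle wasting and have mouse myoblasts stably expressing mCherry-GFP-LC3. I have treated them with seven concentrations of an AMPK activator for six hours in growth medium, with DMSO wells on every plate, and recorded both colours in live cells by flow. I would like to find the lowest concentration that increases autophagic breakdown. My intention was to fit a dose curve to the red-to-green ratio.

I would fit two curves, because the breakdown you want consumes mCherry itself. Red may decline nearly in step with green, so your ratio could miss a useful dose and peak where reporter reaches lysosomes without being digested.

First, starve your myoblasts and sample over time. Experience varies between labs, so verify that both signals drop beyond noise by six hours, and adjust the timing if necessary.

Second, repeat the titration in parallel with myoblasts expressing mCherry-GFP without LC3. This accounts for drug effects on fluorescence generally.

Third, express each channel's median as a fraction of same-plate DMSO. Divide the LC3 line's fraction by the control line's fraction to get R. Plot autolysosome formation, 1 − R(GFP), and degradation, 1 − R(mCherry), against concentration.

Fourth, take the lowest dose at which both scores exceed DMSO variation across three or more independent experiments. It may differ from the dose giving maximal formation.

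Finally, at that dose, make sure that bafilomycin A1 largely rescues both colours while brief proteasome inhibition does not, and back it up with LC3 blots with and without bafilomycin.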